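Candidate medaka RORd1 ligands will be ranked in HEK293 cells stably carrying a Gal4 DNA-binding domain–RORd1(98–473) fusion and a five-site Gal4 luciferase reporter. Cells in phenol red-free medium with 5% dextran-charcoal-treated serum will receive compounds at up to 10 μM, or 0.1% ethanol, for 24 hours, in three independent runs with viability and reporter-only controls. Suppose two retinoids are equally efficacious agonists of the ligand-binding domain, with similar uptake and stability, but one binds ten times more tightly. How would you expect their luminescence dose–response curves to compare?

The tighter binder's curve should lie to the left, with a roughly tenfold lower EC50, a similar slope and the same maximum luminescence, provided both saturate by 10 μM.

Affinity sets the concentration needed to occupy the ligand-binding domain, while efficacy sets the response once it is occupied. Similar uptake and stability mean that the affinity difference should carry through to the cells. Could contact between Gal4 and the receptor domain create the activation? That is unlikely, because these domains function largely independently, and both compounds are agonists of the ligand-binding domain itself. Any influence of the fusion on reporter output is shared, so the potency ranking should hold.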